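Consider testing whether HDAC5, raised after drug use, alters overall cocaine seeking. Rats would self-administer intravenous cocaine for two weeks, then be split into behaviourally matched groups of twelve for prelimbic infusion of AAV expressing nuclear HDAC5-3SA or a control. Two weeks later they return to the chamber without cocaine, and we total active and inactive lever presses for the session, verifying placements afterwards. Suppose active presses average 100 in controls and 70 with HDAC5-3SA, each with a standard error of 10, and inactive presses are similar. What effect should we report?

We first ask whether anything besides the treatment would separate the groups. They were matched on behaviour, and the virus was given after self-administration, so it cannot have changed how much cocaine they took or how well they learned the task. Both groups had surgery and the same period of abstinence. Two weeks is fairly early for AAV, but generally enough for useful expression, and incomplete expression would tend to shrink an effect.

We might also wonder whether the treated rats are simply less active. Similar inactive pressing argues against this. Low counts on that lever make it an imperfect check, but we have no sign of a general impairment that would change our reading.

The difference is 30 presses, and its standard error is the square root of the sum of the two squared standard errors, about 14. With twelve rats per group, this gives t of about 2.1 on 22 degrees of freedom and a two-sided p of about 0.045. The 95% confidence interval runs from roughly 1 to 59 fewer presses, so we have modest evidence of a reduction and only a loose estimate of its size.

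We should report that expressing nuclear HDAC5-3SA in prelimbic cortex after self-administration reduced overall context-associated cocaine seeking by about 30%, from 100 to 70 active presses, giving that interval and noting that inactive pressing was similar.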